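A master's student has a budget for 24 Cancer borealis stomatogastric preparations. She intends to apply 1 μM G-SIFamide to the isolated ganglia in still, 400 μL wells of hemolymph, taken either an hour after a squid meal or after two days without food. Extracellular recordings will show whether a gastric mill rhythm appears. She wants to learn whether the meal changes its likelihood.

Question 1. How should she distribute the treatments?

She should randomize twelve ganglia to each hemolymph type and challenge each once. Giving every ganglion both looks economical, but the first challenge largely removes the response she is measuring. On a later challenge in unfed hemolymph, the rhythm appears roughly a tenth as often.

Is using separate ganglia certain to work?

It is certain to avoid this carryover, because no ganglion has had an earlier strong dose. It does not guarantee that twelve per group will reveal a small feeding effect.

Question 2. What should she score as a response?

She needs inferior cardiac bursts of a second or longer, interruptions of the pyloric pattern, and coordinated lateral gastric, anterior median and dorsal gastric activity. The dorsal gastric neuron may skip cycles.

Question 3. Would a long wash and a brisk pyloric response justify reuse?

No. The peptide accelerates pyloric cycling even when the gastric mill response is gone, and the limited evidence indicates that 2–6 hours of washing does not bring it back. She should retire each ganglion after its hemolymph challenge.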